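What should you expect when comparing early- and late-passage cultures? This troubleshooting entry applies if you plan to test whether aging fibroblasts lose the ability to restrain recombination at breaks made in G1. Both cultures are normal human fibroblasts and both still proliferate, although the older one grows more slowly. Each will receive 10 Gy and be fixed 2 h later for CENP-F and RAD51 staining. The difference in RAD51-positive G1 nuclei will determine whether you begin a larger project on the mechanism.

Block mitosis in a parallel culture at each passage before you compare them. Add 50 ng/mL nocodazole 1 h ahead of irradiation and maintain it through the 2 h recovery, up to fixation.

Without the block, expect a count that may mix two kinds of cell. Some were irradiated in G1. Others were irradiated before division and have since entered G1, where they can show RAD51 foci. A faster-growing culture may supply more of the second kind, which could create an apparent age effect or conceal a real one. The G2 checkpoint is no guarantee against this. Neither CENP-F nor a short EdU label identifies these daughters, because the first reports their present phase and the second misses parents past S phase.

Complete the test as follows.

1. At each passage, pair the blocked culture with a vehicle culture, and provide shams for both.
2. Stain for CENP-F, RAD51 and DNA, and use one scoring rule throughout.
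3. Verify at both passages that the drug removes anaphases and telophases while sparing S/G2 RAD51 foci. If division persists or those foci weaken, try another mitotic inhibitor or live tracking.
4. If early S cells or cells that have slipped from arrest could contaminate the count, try continuous EdU and keep only EdU-negative, CENP-F-low, 2N nuclei.
5. Compare blocked with unblocked G1 nuclei within each passage, allowing for sham background.

The block can remove all detectable G1 positives, as is known for one lung fibroblast strain, but the drop in your cultures has to be measured. No drop means that carry-over is negligible at that passage. A partial drop makes the remainder an upper limit on the G1 response, and complete loss identifies the signal as carry-over.

Compare passages using the verified blocked values, and pursue the mechanism only if a reproducible difference survives there.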